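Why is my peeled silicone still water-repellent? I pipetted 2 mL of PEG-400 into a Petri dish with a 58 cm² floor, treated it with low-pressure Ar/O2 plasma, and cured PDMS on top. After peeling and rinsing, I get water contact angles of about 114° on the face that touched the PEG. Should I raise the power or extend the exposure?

Reduce the PEG first. Yours is about 300 μm deep, and you need 20–30 μm. Above roughly 50 μm, the skin fails to close or survive casting, probably because its wrinkles cannot rest on the floor, so you peel off bare silicone.

Plasma-activate an empty dish, weigh it, and flood it with about 6 g of PEG. Drain it under vacuum for an hour, opening downward at about 35°. Reweigh it and adjust the draining time until 0.13–0.20 g remains. Then run your existing plasma recipe, and cast once the skin looks matte and closed.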